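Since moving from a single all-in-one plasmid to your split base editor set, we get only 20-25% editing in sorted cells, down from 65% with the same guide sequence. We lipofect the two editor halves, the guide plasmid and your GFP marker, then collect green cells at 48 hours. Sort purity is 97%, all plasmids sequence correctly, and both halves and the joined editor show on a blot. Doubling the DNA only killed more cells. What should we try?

The likeliest problem is that many green cells don't express enough of one editor half or the guide. Editing now needs three plasmids working in the same cell, and GFP reports only a fourth. Even with premixing, perhaps only half of green cells express the full set, though this varies between systems, and extra DNA tends to add only toxicity. The blot pools cells, so it can't show how many express everything.

As a quick test, sort dim, middle and bright green cells, and sequence each at 48 hours and after another three days in culture. Run the all-in-one alongside if you can.

- If editing rises with brightness, delivery is limiting. Return to your original total DNA, cut GFP to 5 to 10% of it, and premix all plasmids before adding lipid. Start with equimolar halves and collect the brightest 20 to 30% of healthy cells, though some will still be incomplete.
- If editing rises with time, harvest later, since the halves must accumulate and join before they work.
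- If it stays low throughout, co-expression could still be the cause, or guide supply or joining may be limiting. Try doubling the guide's share and testing the halves at 1:2 and 2:1, favouring whichever is depleted on the blot. Also check that the guide scaffold and editor variant match your old construct.

The direct test and more durable fix is to put the guide cassette on one half's plasmid, link a different fluorescent marker to each half, drop the separate GFP, and sort double positives. Set each gate on cells transfected without that plasmid. If you don't need the split format for size or control, going back to the all-in-one is the fastest route to 65%.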